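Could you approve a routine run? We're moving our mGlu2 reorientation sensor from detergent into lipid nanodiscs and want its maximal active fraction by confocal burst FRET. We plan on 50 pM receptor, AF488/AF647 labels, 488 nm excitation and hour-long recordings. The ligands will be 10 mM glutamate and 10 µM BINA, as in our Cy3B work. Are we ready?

You're carrying an abundant small molecule over to a different laser. Even a feeble emitter matters when there is enough of it, because its photons are booked as the label's. In flow cytometry, for instance, the drug trans-Ned 19 can shine into the green channel and make reporter-negative cells score as positive.

Your drug is BINA, which is acceptable at 10 µM near 532 nm but raises background at 488 nm, probably by fluorescing. I would expect obscured bursts and, from uncorrected donor counts, low apparent FRET that you might attribute to the lipids.

Start at 1 µM instead, keeping the glutamate. In detergent, on limited evidence, that allows both recognisable bursts and full reorientation. Nanodiscs could change the available dose, so make two checks. Record empty discs with and without BINA at working power, looking for background well under your burst threshold. Then compare 1 and 10 µM on your Cy3B reorientation sensor in nanodiscs, and proceed at 1 µM if the active fractions agree.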